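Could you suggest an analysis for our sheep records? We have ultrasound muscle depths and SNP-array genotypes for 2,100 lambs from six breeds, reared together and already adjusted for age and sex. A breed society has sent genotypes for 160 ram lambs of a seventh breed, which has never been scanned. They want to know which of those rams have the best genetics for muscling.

Run genomic BLUP with one relationship matrix spanning all seven breeds and an intercept as the sole fixed effect. Sort the rams by predicted breeding value.

Resist fitting breed, which tends to weaken rankings even within an unseen breed. Fixed principal components sometimes do far greater harm. Randomly splitting lambs can make these models look interchangeable, because each tested breed also contributes training records.

This pattern may not hold everywhere. Check by dropping each scanned breed from training and correlating its predictions with its muscle depths. Accept extra terms only if they help consistently.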